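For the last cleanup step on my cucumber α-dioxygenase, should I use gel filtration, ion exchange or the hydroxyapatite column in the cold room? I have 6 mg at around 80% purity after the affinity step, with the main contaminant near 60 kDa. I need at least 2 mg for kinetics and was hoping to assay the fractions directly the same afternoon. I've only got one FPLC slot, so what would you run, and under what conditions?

I'd run anion exchange. Gel filtration won't resolve 60 kDa from a roughly 70 kDa monomer, and hydroxyapatite is harder to get right first time. It is also eluted with phosphate, which can inhibit some α-dioxygenases, so you would need to check the effect of carryover before assaying those fractions directly.

- Check the construct's calculated pI and work about one unit above it, using 20 mM Tris at pH 8.0 to 8.5, adjusted cold. If the pI exceeds about 7.5, use an S column in MES at pH 6.5, after checking that an aliquot stays active in that buffer.
- Desalt or dilute to below 50 mM salt beforehand, keeping any nonionic detergent the enzyme needs, and spin.
- Load a 1 mL high-resolution Q column at 0.5 to 1 mL/min and wash with 5 mL.
- Run 0 to 500 mM NaCl over 30 mL, then strip with 1 M. Collect 0.5 mL fractions and keep the flow-through.
- Follow 280 nm and the Soret band near 410 nm, since their ratio identifies the best fractions.

You can assay directly, as a 50-fold dilution makes the salt negligible. Pool by activity and SDS-PAGE. You have about 4.8 mg of target, so even 50% recovery is enough.

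If you expressed in E. coli, the contaminant may be GroEL, and incubating with 5 mM ATP, 10 mM magnesium chloride and 50 mM KCl before desalting helps release it. If you already know it is GroEL, choose Superdex 200 instead, because the 800 kDa complex elutes well ahead.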